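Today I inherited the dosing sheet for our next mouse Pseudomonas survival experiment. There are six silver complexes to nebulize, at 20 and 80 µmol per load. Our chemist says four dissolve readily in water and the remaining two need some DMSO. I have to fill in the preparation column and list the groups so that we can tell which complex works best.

The four soluble complexes stay in water at both doses. Matching everything to DMSO looks tidy, but it could erase most of their high-dose benefit, and sham subtraction would not recover it.

The other two get the lowest shared DMSO percentage that works, and each vehicle gets a concurrent infected sham. Since the interaction is not firmly established, I will check it by bridging the soluble four into DMSO, prioritizing 80 µmol. For each, I will compare survival gain over the matching sham between vehicles, with confidence intervals, before ranking across vehicles.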